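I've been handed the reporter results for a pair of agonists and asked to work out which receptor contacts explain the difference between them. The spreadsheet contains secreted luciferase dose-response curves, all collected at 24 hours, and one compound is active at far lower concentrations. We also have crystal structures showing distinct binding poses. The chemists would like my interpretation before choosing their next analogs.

Before I explain this gap structurally, I need to know whether it holds still. Reporter builds up, and a slow starter can keep improving long after a quick one finishes. I could end up crediting contacts for a number that depends heavily on incubation length.

I'll request complete titrations at 8 and 24 hours, side by side, and compare each compound's log(early EC50 / late EC50) across independent repeats. I'll also track an upstream marker at their respective 24-hour EC80s to compare onset. Unequal shifts would mean more time points and time-labeled ratios. Even a clear delay wouldn't prove that the pose caused it.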